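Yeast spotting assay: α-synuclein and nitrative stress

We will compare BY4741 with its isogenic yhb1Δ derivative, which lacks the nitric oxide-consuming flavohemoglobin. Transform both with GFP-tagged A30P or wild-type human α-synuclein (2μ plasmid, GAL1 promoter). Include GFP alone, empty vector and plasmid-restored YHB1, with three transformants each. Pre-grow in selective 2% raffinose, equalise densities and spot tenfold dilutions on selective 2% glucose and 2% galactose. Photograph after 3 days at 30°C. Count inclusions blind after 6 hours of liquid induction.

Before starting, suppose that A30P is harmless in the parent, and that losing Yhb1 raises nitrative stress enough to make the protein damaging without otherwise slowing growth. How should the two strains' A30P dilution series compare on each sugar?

Expected result: On glucose, the two A30P series should look alike. On galactose, the parent should grow about as well as its GFP and empty-vector controls, while yhb1Δ should give weaker spots and smaller colonies, with visible growth fading earlier in the series.

Reasoning: Glucose represses GAL1, so neither strain makes appreciable A30P. Galactose induces it in both, but the protein becomes damaging only where Yhb1 is missing. Since the deletion alone does not slow growth, the yhb1Δ controls should grow normally.

Could unequal A30P dose produce the same pattern? The deletion would have to raise expression consistently, and by enough to make a protein tolerated at high copy toxic. Although 2μ copy number varies between cells, these isogenic strains share the same plasmid, promoter and raffinose pre-growth, and three transformants each guard against an unusual clone. A large expression difference would also be apparent in GFP brightness during inclusion counting. Dose is therefore an unlikely explanation.

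Restoring YHB1 should return the mutant's A30P series on galactose to roughly parental growth.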